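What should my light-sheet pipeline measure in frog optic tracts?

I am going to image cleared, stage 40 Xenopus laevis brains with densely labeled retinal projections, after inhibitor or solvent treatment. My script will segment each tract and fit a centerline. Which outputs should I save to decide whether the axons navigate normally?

Most people would start with centerline length, bend angle and tectal overlap. However, disrupted signaling can stop many axons at the mid-diencephalic turn while others finish the journey. The tract becomes roughly half as wide, yet overlap can still register arrival and the centerline may look unchanged.

Make consistently oriented lateral projections and fix your edge rules on pilot controls. With groups blinded, divide the maximum width past the turn by the perpendicular width at it. Save both widths and the ratio for every well-filled brain, and compare with solvent controls before calling anything normal.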